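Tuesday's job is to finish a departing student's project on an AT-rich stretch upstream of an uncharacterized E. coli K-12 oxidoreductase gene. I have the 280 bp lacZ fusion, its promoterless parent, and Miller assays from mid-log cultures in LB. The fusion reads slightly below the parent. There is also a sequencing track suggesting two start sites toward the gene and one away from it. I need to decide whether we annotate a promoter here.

A promoterless strain can read higher than the true background of a strain carrying an insert. These 280 bases might dampen upstream read-through, interrupt an accidental promoter at the cloning site, or make the message less stable. So a fusion reading below its parent could still be transcribing, and repeating that comparison won't tell me. I have to find out what this same DNA reads with its promoters dead.

First, I'll use the sequencing track to place the −10 elements on both strands. The outward promoter might share its −10 region with an inward one, in which case one edit could take out both.

Next, provided they look like sigma-70 elements, I'll swap the thymine at −7 for adenine in each. Another sigma factor would call for a different edit. I won't use deletions, because the length and junctions have to stay fixed, and I'll steer clear of regulator sites.

With two promoters facing lacZ, I need each single mutant and one lacking both. A single mutant could mislead me if the surviving promoter strengthens once its neighbor stops interfering. Only the double counts as zero.

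Then I'll run the parent, intact fusion and mutants on the same day, in the same host and batch of LB, from independent colonies. My estimate is mean(intact) − mean(double), and its standard error is √(SE_intact² + SE_double²).

If the double is consistently lower, I'll annotate the promoter activity. As a check, I'll look for correctly sized in vitro transcripts that disappear with the edits, though the bands may be faint. If expression doesn't drop, I'll record no activity detected from these elements in mid-log LB, since I could have picked the wrong ones.

Could I skip the cloning and borrow another fragment's dead mutant? No, because the evidence on these shifts is sparse, and mine might differ in size or direction. For today, the entry reads "near the promoterless control; weak activity unresolved."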